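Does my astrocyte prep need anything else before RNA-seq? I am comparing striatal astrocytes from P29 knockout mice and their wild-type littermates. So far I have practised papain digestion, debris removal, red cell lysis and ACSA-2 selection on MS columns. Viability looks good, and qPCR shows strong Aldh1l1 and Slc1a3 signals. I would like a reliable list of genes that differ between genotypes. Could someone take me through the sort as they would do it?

**Best answer:** Strong marker signals like yours arise whenever astrocytes are plentiful, even in a mixed sample. At this age your workflow may deliver just 60% astrocytes, with about a third being O4-positive oligodendrocyte-lineage cells. They get past debris removal, and some probably bind the beads through ATP1B2, the ACSA-2 target, so another column is unlikely to help.

**Pull out the O4-positive cells before any ACSA-2 beads go in.** That should bring you to roughly 85% astrocytes and 6% O4-positive cells. Myelin removal beads may miss cells with little myelin.

Use cold PBS with 0.5% BSA, incubations at 2–8°C, and 10-minute spins at 300 × g. These amounts suit up to ten million cells, but check your datasheets.

1. Pool about five mice per replicate. Striatum may still require an ultra-low-input library.
2. Clear debris and red cells, then Fc-block for 10 minutes.
3. Incubate for 15 minutes with the datasheet dose of anti-O4 beads. Wash, spin and take up in 500 µL.
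4. Apply to a rinsed MS column on the magnet, followed by three 500 µL washes. **Your astrocytes are in the flow-through and washes.**
5. Pellet them and incubate for 15 minutes with 10 µL ACSA-2 beads in 100 µL total. Wash, spin and take up in 500 µL.
6. Apply to a new column, wash three times, and elute in 1 mL away from the magnet. Repeat with one more column.
7. Set aside an aliquot, then pellet and lyse the remainder.

The percentages are only loosely established, so first compare purity and yield in depleted and undepleted halves of one suspension, staining for ACSA-2, O4 and viability. If well over 5–10% of live singlets remain O4-positive, titrate the beads or deplete again. Check both genotypes, since uneven contamination can resemble differential expression. Microglia are not depleted, so regard microglial and myelin hits as possible carry-over until in situ hybridization locates them in astrocytes.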